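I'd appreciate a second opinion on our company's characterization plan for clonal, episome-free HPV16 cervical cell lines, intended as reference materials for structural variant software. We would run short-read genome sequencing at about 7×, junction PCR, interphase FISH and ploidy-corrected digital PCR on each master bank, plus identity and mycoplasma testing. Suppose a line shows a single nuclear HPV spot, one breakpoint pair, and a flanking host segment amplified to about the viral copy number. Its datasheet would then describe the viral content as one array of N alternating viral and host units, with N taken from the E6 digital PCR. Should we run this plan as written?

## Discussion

The datasheet would claim an exact order of units, so I need to see whether these measurements establish order. Episomes are excluded, cloning limits mixtures, and a single FISH spot argues against dispersed integrations or scattered extrachromosomal circles. Ploidy correction handles the obvious counting error. One locus containing about N copies of E6 therefore seems well supported.

Going from there to N alternating units requires every repeat to be alike. That is reasonable for a simple duplication, but amplified HPV integrations can mix viral concatemers, truncated genomes and host segments of different lengths. Because amplification copies existing junctions, the same breakpoint pair can recur in quite different arrangements. Matching host and viral copy numbers gives me only an average ratio, and E6 counts neither the units lacking E6 nor how its copies are distributed.

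Would the sequencing expose an irregular unit? At 7× in a roughly triploid line, a junction present once gets only about two reads, so it could easily go uncalled while the repeated junctions stand out. Junction PCR finds what its primers target, and interphase FISH cannot resolve order within the spot. Deeper short reads would find more junctions but still could not place them along the array.

I cannot say that any particular line is irregular, but I am confident that this plan could give the same results for a regular array and an irregular one. In a reference material, that could penalize software for finding the true structure.

I would not run it as written. I would add ultralong read sequencing of each master bank, seeking molecules that cross successive units and anchor in unique flanking DNA. Wherever those fail to resolve the array, the datasheet should report E6 copy number and observed junctions, with the internal arrangement marked as unresolved.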